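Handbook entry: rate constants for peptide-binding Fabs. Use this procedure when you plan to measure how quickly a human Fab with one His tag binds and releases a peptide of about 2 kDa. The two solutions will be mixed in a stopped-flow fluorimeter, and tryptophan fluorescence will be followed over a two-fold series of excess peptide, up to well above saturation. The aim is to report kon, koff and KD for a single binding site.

A hasty analysis that borrowed the curve trimming used in surface plasmon resonance would throw away good data here. On anti-His chips, some singly His-tagged Fabs give association signals that turn downward at high antigen concentrations, especially with peptides. The possible causes are Fab leaving the chip and antigen collecting on the reference surface. This experiment takes place in solution, with neither a chip nor a reference surface, so the ordinary analysis applies.

1. Keep peptide in at least ten-fold excess over Fab, so that its free concentration stays nearly constant.
2. Average repeated shots at each concentration to reduce noise, and subtract the background as usual.
3. Retain each trace through its plateau, because the late points define the amplitude.
4. Use a 1:1 model in which kobs = kon × C + koff, where C is peptide concentration, because one pair of rate constants governs the whole series.
5. Fit the complete traces globally with shared kon and koff, and report both together with KD = koff/kon.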